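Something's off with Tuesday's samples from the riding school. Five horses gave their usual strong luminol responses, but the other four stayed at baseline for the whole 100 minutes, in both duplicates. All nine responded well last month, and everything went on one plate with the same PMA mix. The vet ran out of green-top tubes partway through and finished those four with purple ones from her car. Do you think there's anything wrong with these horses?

Those horses are very probably fine, and the purple tubes are the likely culprit. Purple tops contain EDTA, whereas green tops contain heparin. EDTA binds the calcium and magnesium that support normal neutrophil function and can strongly suppress whole-blood luminol responses. The failures match the tube change exactly, all four responded last month, and the other five show that your PMA, luminol and reader were working.

Record Tuesday's four results as invalid because of the anticoagulant, rather than as low responses, and resample into the same type of heparin tube as usual. Fill the tubes to the mark, invert gently, keep them at room temperature, and match your usual time of day and delay to assay. Include one or two of the good responders to link the two runs.

If you want confirmation, draw both a green and a purple tube from those horses at the same visit, green first to avoid EDTA carryover, and run them side by side. A strong heparin response beside a flat EDTA trace settles it. I wouldn't try to rescue Tuesday's blood by adding calcium and magnesium or washing the cells, because it has aged and the results wouldn't be comparable with your others.

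In the unlikely event that the fresh heparin samples are also flat while the comparison horses respond, check how they were handled, then ask the vet for a blood count with differential and about any recent medication. Otherwise, there is no reason to investigate the horses unless they seem unwell.

For future visits, pack spare green tops with a note saying "heparin only", and record the tube type on the sample sheet. An extra purple tube is still useful for a neutrophil count, which lets you express the light output per cell.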